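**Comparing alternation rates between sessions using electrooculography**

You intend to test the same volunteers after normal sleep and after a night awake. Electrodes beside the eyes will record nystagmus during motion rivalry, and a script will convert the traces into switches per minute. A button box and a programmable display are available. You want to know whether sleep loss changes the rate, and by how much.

**Risk.** A script can correlate strongly with reference counts and still misstate a change in rate. At least one nystagmus detector, used on young adults viewing moving dots, counts too many switches in slow switchers and too few in fast ones. The size of this bias isn't established, nor is its reach to other detectors, so test your own recording chain.

**Procedure.**

1. In both the rested and sleepless sessions, record rivalry with button reports and a replay with known physical reversals. Cover slow and fast rates in each.
2. Count a reference switch only when one exclusive percept gives way to the other. Place it halfway through any mixed period.
3. Plot the script's rates against each reference, marking sessions separately, and draw the identity line. Compression lifts slow rates above this line and drops fast rates below it. These plots matter most.
4. Match detected events to reference events, allowing for chance matches. The 1.5 seconds before a press is a workable window, but position yours from your own lags.
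5. Before blaming smoothing, check whether misses cluster among closely spaced switches.
6. Compare hits, false detections, blinks and signal loss between sessions.
7. Report raw rates, since a fitted correction may not recover the true ones.

**Resolution.** Points along the identity line give no sign of this bias, and you can compare sessions directly. Flattening that appears only against button presses could come from noisy reporting.

When both sessions lie on the same flattened line against each reference, matching in slope and offset, report the change as a probable underestimate.

When errors differ between sessions, or you calibrated only the rested one, the apparent effect could be too small, too large or entirely artificial. In that case, withhold any claim about sleep loss until another measure confirms it.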